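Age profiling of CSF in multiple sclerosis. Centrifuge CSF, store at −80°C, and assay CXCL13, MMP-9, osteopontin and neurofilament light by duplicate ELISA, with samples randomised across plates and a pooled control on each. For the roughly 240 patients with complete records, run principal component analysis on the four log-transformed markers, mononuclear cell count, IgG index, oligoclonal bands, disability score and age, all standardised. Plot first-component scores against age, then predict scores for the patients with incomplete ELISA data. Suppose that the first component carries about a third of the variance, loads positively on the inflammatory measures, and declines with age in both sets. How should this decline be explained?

Age helps to define the component against which it is plotted, so some of the decline could be circular. The size of that contribution can be estimated. With nine standardised variables, a third of the variance corresponds to an eigenvalue near 3. Age alone supplies only 1, and age with disability perhaps 1.5, assuming they correlate at about 0.5. A component this large therefore needs substantial shared variation among the CSF measures.

If age were unrelated to the other inputs, it would receive almost no weight, leaving a chance correlation with the scores of roughly 0.1 in either direction among 240 patients. If it correlated at about −0.3 with a composite of the others, including it would strengthen the plotted correlation to roughly −0.4 or −0.45. Inclusion thus exaggerates an existing relationship but is unlikely to create a clear one. Disability could add to the trend, although it is only one input against seven CSF measures.

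The second set provides weaker confirmation than it appears to. Its scores use the same weights, including that for age, and any imputed ELISA values may also borrow from age. As more markers are missing, age can account for more of the predicted score. This limits the claim of replication without undermining the complete-case result.

The likeliest explanation is that intrathecal inflammatory activity is lower in older patients with multiple sclerosis. The slope should be reported from a component refitted without age and disability, alongside plots of the individual measured markers, and it will probably remain negative but be shallower. Because the data are cross-sectional, they cannot separate ageing itself from longer disease duration, progressive disease or the tendency to sample younger patients during relapse.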